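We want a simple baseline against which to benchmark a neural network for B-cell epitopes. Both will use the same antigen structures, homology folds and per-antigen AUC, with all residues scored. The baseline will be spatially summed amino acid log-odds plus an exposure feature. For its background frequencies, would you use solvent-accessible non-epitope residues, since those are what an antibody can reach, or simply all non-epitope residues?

Best answer: One of your choices controls for a variable that the benchmark gives credit for detecting. Controlling for something makes a statistic easier to interpret, but it also removes the predictive power that came with it. Whether that is a good trade depends on the scoring rule.

The variable here is burial. Under your rule, a method gains by ranking surface above core, and summed log-odds do this well because the two have different compositions. Restrict the background to accessible residues and much of that ability goes. An exposure feature won't return all of it, probably because a region's amino acid content says things that its geometry doesn't. Meanwhile, your network remains free to exploit the same signal. Its lead would look larger than it should, and you might credit the architecture for a handicap that you gave the baseline.

So use all non-epitope residues, including the buried ones, as long as the AUC covers all residues. In each training fold, call residues within 4 Å of the antibody epitope, down-weight redundant sequences, add pseudocounts and take the log ratio of epitope to background frequencies. Give the baseline a proper radius search, from 4 to 28 Å, and tune its exposure weight. Then average AUCs within families and make the paired comparison between the network and this unfiltered baseline.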